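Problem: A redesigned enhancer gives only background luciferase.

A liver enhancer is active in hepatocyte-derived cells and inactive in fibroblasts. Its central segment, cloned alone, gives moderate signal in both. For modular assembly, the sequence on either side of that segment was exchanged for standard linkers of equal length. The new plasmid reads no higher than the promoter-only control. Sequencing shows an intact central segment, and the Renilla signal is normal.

Likely cause: The full element may need its flanks. Removing them and replacing them create different spacing and junctions, so an active core can fall silent between linkers. The fibroblast signal was a warning that the core behaves differently from the whole.

Action: Recloning the same design will not resolve this. Compare deletion with equal-length replacement of each flank and of both, in both cell types, beside the intact enhancer. Repeat with unrelated filler before blaming a repressor site in the linker. Restore native sequence wherever replacement abolishes activity.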